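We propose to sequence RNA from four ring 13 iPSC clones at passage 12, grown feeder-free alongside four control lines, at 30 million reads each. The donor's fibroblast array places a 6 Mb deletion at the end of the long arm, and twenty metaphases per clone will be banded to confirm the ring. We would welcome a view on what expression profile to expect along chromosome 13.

Any prediction here rests on the ring having the same contents after reprogramming and twelve passages as it had in skin cells. Circular chromosomes can be remodelled as they are handed down, probably because crossovers between their sister copies create structures that tear at mitosis. What remains may still look like a ring.

With the original ring, I would expect reduced expression over the last 6 Mb and roughly normal levels elsewhere. But further losses could depress much of the arm, which you would misread as an effect on two-copy genes. Alternatively, replacement of the ring by a second normal 13 could erase the terminal dip and pass for compensation. Nobody can say beforehand which course a clone will take, and siblings may differ.

Even twenty rings in twenty metaphases, together with the donor array, will not establish copy number. Please measure it in all four clones, at an earlier passage if possible, by splitting each harvest between RNA and DNA for a SNP copy-number array. Calculate mean copies per segment as 2 × 2^L, where L is the log2 ratio, and check for two copies with chromosome-wide loss of heterozygosity, which marks a duplicated homologue. Then state the expected profile separately for each clone, from its own array.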